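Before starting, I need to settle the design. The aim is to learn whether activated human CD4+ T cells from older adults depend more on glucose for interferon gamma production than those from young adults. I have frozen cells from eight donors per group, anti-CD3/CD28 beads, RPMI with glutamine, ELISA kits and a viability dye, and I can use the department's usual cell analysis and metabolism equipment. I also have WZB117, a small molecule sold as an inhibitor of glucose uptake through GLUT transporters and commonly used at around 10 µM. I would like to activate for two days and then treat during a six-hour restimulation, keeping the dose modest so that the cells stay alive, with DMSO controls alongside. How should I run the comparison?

The easy design is WZB117 against DMSO, comparing the fraction of interferon gamma lost in each age group. Pairing within donors would absorb differences in baseline output, the dye would reveal killing, and six hours leaves little time for proliferation to matter.

But I would be treating 10 µM as glucose deprivation without knowing that it deprives these cells of anything. A customary dose says little about T cells activated for two days, which I know strongly increase GLUT1 and also use GLUT3. Ordinary RPMI contains about 11 mM glucose, and serum may bind some of the compound. With spare transport capacity, partial inhibition could leave glycolysis nearly intact. Healthy cells with unchanged cytokine would then look glucose independent when they had never gone short. Worse, if transporter abundance differs with age, the same dose could restrict the groups unequally and mimic a difference in dependence.

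The drug might work well enough, but choosing a dose for survival gives me no evidence of that, and raising it invites off-target effects. I think weak or uneven inhibition is a serious risk. Controlling glucose directly asks my question with fewer assumptions, for the price of glucose-free RPMI and dialysed serum.

Would withdrawal simply kill the cells? Over six hours with glutamine present, I expect most to survive. Could glutamine sustain cytokine production? Perhaps, but that ability is part of the dependence I want to measure, so it stays.

I am fairly confident that withdrawal is the better experiment. I will activate all donors for two days in age-balanced batches, wash, and restimulate equal viable numbers in glucose-free RPMI with dialysed serum, adding back zero, 0.5, 2 or 11 mM glucose. I will measure lactate in the ELISA supernatants to confirm that glycolysis really falls in both groups, and read viability at harvest as planned. The test will be the interaction between age and glucose on log interferon gamma, with donor as the replicate. The WZB117 can stay in the freezer.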